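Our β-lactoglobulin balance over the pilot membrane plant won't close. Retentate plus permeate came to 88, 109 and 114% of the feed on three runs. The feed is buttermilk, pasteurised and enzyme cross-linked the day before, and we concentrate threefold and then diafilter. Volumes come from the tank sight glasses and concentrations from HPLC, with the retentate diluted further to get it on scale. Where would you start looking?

I'd start with the volumes, especially the final retentate. Errors on both sides of 100% suggest measurement scatter, whereas fouling would give consistent losses. With an ultrafiltration membrane, nearly all the β-lactoglobulin ends up in your smallest volume, where a 4 L error in 30 L moves the balance by 13%.

- Sight glasses miss the liquid in the pump, housings and pipework, and buttermilk foam makes them hard to read. Weigh each stream, or calibrate the glasses with weighed water. Allow for water left in the loop at startup, drain the same way each time, and assay a final rinse as its own stream.
- Sampling comes next, since retentate mixes slowly with diafiltration water. Recirculate for five to ten minutes with the permeate closed before sampling. Pool and mix all the permeate, including that from diafiltration, which matters most if you are microfiltering.
- The extra dilution can add scatter because viscous, aerated retentate pipettes badly. Dilute by weight in triplicate, aiming for the feed's peak area, and run all streams in one sequence.
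- The assay may respond differently to feed and retentate. Pasteurisation leaves some β-lactoglobulin bound to casein and fat globule membrane, so dissolve whole samples in 6 M guanidine with about 20 mM DTT at matched protein concentration. Overlay the traces and integrate consistently. After transglutaminase, reversed-phase whey peaks can also read high, probably because cross-linked products elute under them. Even a balance that closes can carry that bias, so check the streams by calibrated SDS-PAGE before quoting β-lactoglobulin contents.

The quickest way to separate these is to run total nitrogen on retained samples and calculate that balance with the same volumes. If it shows the same low, high, high pattern, the fault lies in volumes or sampling. If it closes, look at dilution and HPLC, starting with two retentate dilutions and a β-lactoglobulin spike, then the gel, since neither reveals co-elution.

If you have no samples left, circulate a known mass of salt in water and calculate the hold-up from conductivity. With weighed streams, 95 to 105% is a reasonable target.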